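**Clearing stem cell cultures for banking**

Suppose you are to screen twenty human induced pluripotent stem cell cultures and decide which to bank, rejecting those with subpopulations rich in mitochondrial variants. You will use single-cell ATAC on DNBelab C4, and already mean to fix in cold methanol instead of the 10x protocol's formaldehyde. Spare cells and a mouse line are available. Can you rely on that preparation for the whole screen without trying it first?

No. Methanol gives several times formaldehyde's mitochondrial share on C4 in some lines, but that gain is unconfirmed in pluripotent cells, and poor coverage could make an affected culture look clean.

1. Mix spare stem cells with mouse cells, so that stray mitochondrial DNA is recognizable.
2. Fix half with formaldehyde as a baseline, and half in 1 mL of precooled absolute methanol for 10 minutes on ice.
3. Rinse in cold PBS (300 × g, 5 minutes, 4°C). Give both halves 10 minutes on ice in 0.1% NP-40 lysis buffer, then wash, so that only fixation differs.
4. Prepare libraries and sequence equally shallowly for a fair comparison. Mask nuclear mitochondrial copies, which otherwise divert reads during alignment.
5. Require more unique mitochondrial fragments per cell, adequate nuclear fragments and transcription start site enrichment, and cross-species mitochondrial DNA within about 1%. Variant calls need both depth and purity.
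6. Adjust lysis and washes if purity or nuclear signal falls. When the criteria are met, screen all twenty cultures with methanol.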